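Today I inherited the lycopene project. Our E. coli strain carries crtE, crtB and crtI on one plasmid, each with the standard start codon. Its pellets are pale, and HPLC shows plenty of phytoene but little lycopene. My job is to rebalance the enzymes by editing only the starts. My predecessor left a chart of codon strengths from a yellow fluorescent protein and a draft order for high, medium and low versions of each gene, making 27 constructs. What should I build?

That order assumes that one ladder fits three different genes. But a codon's strength depends on the coding sequence behind it, enough to change severalfold and trade ranks. I could build all 27 and miss the useful levels, some of which may come from codons the chart calls dead.

I will instead put N at every position of the three starts and join the fragments by Golden Gate assembly. Beforehand I will check for early in-frame starts that could mask the edits, and afterward I will sequence the pool for base balance.

There are 64^3, or 262,144, combinations, but I only need a good one. If a fraction f is good, n colonies contain one with probability 1 − (1 − f)^n. Guessing one in a thousand, 3,000 colonies give about 95%. Redness makes that affordable, even if most are white.

The reddest get lycopene, phytoene and biomass measurements beside the parent. Lingering phytoene would point to CrtI as limiting. I will sequence, rebuild and retest the leaders, including those with odd starts, and I will not call any enzyme reduced without measuring its protein.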